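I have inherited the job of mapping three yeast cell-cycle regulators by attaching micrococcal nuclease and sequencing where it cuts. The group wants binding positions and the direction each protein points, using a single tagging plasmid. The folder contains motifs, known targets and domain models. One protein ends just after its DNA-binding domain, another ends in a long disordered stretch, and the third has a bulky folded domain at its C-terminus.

My instinct is to keep the nuclease close, but close to the protein is not necessarily close to DNA. The second protein's tail probably determines its reach, so trimming gains little. The third could stop cutting altogether on eight residues.

I will therefore use roughly 33 hydrophilic residues, with 3×FLAG supplying most of the distance between factor and enzyme. Few fusions support that length, and the reach explanation is unproven, so any short construct gets a long partner for comparison.

Direction has to come from which end I tag. The first protein's C-terminus looks promising. For the others, I will consider N-terminal versions, and I won't interpret two-sided cutting as unoriented binding.

I will call sites and direction about 30 seconds after calcium, leaving late peaks with poor motifs for independent validation. I need end counts multiplied by genome size over mapped fragments, minus equally normalized free nuclear nuclease. Once known targets stand clearly above random regions, I can compare flanks in strand-aligned 100 bp windows at motifs with p < 0.001.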